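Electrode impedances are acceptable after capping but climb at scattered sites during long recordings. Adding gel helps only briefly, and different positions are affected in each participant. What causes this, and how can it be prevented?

Most likely the gel is losing contact as the cap shifts and hair springs back, lifting the electrodes. Drying is next, although fresh gel usually fixes that for longer. Press gently on a bad electrode: if impedance falls and rebounds on release, the problem is fit.

- For poor fit, use a snug cap, part the hair down to the scalp, support the cables and add elastic netting. Replace stretched caps.
- If the gel is crusty, use a fresh, thicker gel or paste and direct fans away from the head.
- If gel has run into the hair, cool the room and fill from the scalp upwards, sparingly, since repeated top-ups can bridge sites.

Ask for clean, dry hair without conditioner, and recheck impedances at breaks every 20 to 30 minutes.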